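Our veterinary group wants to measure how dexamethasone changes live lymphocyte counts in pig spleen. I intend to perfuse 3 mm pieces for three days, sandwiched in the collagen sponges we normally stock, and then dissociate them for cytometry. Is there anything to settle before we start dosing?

Settle the mount. Human tonsil and adenoid lose more immune cells and viability in perfused sponges than in 0.5% agarose, but that advantage is untested for pig spleen. Divide equal-sized pieces from at least three pigs between both mounts, matching flow and medium. On day three, count live cells per piece, because sampling the medium misses cells caught in the mount. This reveals loss without explaining it. If both fall far below each animal's fresh tissue, revisit handling and flow. Otherwise, dose in whichever retains more live cells, choosing sponges if they tie.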